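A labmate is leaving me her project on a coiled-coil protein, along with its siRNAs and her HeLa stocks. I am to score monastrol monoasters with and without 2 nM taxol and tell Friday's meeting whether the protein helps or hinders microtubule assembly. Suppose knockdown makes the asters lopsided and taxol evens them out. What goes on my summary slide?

Taxol-rescued asymmetry can follow the loss of an assembly promoter, as it does with DRG1 in HeLa cells. Writing "hinders" could therefore reverse the truth, so my slide will say "participates in spindle dynamics; direction open".

Different labs get different results, so I will check our cells by timing mitotic EB3 comets with and without knockdown, accepting faster growth only if the comets speed up. For the protein itself, I will propose polymerisation and cold-stability tests on purified material, plus spindle regrowth after chilling, and pick "helps" or "hinders" when they concur.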